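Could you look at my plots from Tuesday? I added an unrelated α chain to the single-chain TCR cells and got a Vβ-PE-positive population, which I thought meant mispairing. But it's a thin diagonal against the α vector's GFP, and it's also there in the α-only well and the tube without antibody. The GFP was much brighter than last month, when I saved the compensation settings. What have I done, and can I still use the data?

From your description, you've undercompensated GFP spilling into PE. A diagonal in the tube without antibody can't be Vβ staining. Brighter GFP magnifies any error in an old matrix, especially if detector voltages have changed.

The data are probably usable, provided you have the FCS files and GFP stayed on scale. Recalculate compensation using Tuesday's unstained GFP-positive cells, GFP-negative cells and a PE single stain acquired at the same settings. Then set the gate on the stained α-only well and compare at matched GFP brightness. Any PE signal remaining above that could be mispairing, provided these cells have no separate Cα.

If GFP was saturated, or its spread could hide a dim population, repeat with fresh controls and Vβ on APC, which largely avoids the problem.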